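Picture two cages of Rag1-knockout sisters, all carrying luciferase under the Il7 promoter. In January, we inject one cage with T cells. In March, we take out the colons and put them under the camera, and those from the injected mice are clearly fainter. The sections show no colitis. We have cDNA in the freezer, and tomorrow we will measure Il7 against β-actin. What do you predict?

Most people would follow the camera and predict a fall. Expect a modest rise instead. The camera adds up all the producers, and there are fewer now, because T cells consume the IL-7 that kept the epithelium overgrown. Dividing by β-actin largely cancels that loss. What remains is expression per cell, which apparently increases as IL-7 receptor signaling stops holding Il7 down. Labs disagree about this pattern, so test it. Count producers, divide the fold change in light by their fold change, and see whether your qPCR points the same way.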